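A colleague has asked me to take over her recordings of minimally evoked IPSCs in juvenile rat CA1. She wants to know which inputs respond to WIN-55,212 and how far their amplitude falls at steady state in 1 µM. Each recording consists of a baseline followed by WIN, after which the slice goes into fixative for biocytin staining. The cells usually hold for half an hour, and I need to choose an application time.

WIN's poor washout matters when the same input must recover for another drug test. That is when I would consider a 2-minute pulse under fast perfusion, followed by a plain wash. Here the slice is fixed straight after WIN, so nothing depends on recovery, and a short pulse would probably underestimate the inhibition she wants. I will use the standard application of 10 minutes or more, wait for a plateau, and divide the mean amplitude there by the baseline mean, including failures in both.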